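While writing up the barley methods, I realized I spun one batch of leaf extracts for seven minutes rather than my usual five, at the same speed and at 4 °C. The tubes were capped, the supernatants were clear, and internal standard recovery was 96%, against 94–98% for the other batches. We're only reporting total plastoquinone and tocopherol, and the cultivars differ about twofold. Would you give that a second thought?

No, I'd keep that batch with the others. The spin only clears debris, and plastoquinone and tocopherol stay dissolved, so two more minutes in cold, capped tubes won't matter. Your 96% recovery sits in the middle of the usual range, and nothing here could approach a twofold cultivar difference.

Note the seven minutes in your lab book, write "centrifuged for 5 to 7 min at 4 °C" with your g value in the methods, and carry on with the write-up.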